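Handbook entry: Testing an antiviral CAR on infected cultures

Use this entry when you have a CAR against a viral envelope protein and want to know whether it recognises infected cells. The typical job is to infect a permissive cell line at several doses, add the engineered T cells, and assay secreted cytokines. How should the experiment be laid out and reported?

1. Include uninfected targets, an irrelevant CAR and non-transduced cells. These establish specificity, but stay negative whether cells or free particles provide the trigger.
2. Test virions without targets. Murine cytomegalovirus particles alone activate mouse M11 CAR T cells in vitro, so check your CAR too. Incubate 50,000 cells of each T-cell group for 24 hours with medium, purified virions (multiplicity of infection 0.5–8), or 1 μg/mL anti-CD3 and anti-CD28 as the positive control. A virion response restricted to your CAR shows that cell-free antigen suffices.
3. Test cell-free supernatants from infected and uninfected targets, collected over the coculture interval, to see whether enough antigen is released. This can miss virions concentrated near cells.
4. Stain infected cells for surface antigen, test virus-free antigen-expressing targets, and measure specific lysis of infected cells. Only lysis challenges the CAR with infected cells. Six-hour release of virus-encoded luciferase is one readout, although it can miss an active CAR.
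5. If virions activate the CAR or are untested, attribute cytokines to infected cells, free virus or both. Claim infected-cell recognition only with separate support, such as staining plus lysis.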